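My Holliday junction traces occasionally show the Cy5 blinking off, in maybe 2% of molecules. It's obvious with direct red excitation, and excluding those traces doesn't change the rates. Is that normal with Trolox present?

Yes, that's normal. Trolox greatly suppresses Cy5 blinking but doesn't eliminate it, and 2% of molecules is a low level. You've also done the two checks that matter: direct red excitation shows that the acceptor is going dark, and excluding those traces shows that it isn't driving your rates.

Keep your current conditions and carry on. Apply the same exclusion rule to every dataset, based on loss of the directly excited acceptor signal, so that a dark period is never fitted as the low-FRET conformer. In the methods, give the fraction excluded and say that the rates were unaffected.

I'd only revisit it if the fraction climbs noticeably, in which case these are the things to check:

- Very fresh Trolox can work less well, because blinking suppression also needs a little of its oxidized quinone form. Use about 2 mM, and let a new solution age in air or give it a brief UV exposure.
- Thiols such as beta-mercaptoethanol, and also TCEP, can put Cy5 into long-lived dark states, so leave them out of the imaging buffer.
- Higher laser power drives more molecules into dark states, so use only what your time resolution requires.

If you later need uninterrupted long traces, shorten the red checks, which also reduces Cy5 bleaching.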